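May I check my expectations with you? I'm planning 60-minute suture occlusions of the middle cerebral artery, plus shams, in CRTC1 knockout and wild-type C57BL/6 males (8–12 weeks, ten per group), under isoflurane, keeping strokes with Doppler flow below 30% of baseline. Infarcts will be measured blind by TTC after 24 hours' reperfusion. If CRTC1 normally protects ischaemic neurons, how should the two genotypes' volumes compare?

The suture blocks the origin of the middle cerebral artery, killing the striatal core quickly while the surrounding cortex survives or dies over the following hours. TTC stains tissue with working dehydrogenases, so the pale area at 24 hours largely shows how much of that borderline tissue was lost. That is where a protective CREB coactivator should matter.

I do wonder whether a lifelong knockout could change body size or circulation enough that the same suture delivers a different insult. A poorer fit would show up as an inadequate flow drop, though, and you apply the same Doppler threshold to every stroke, for the same 60 minutes. Doppler doesn't map the whole territory, but it would take a substantial difference in collateral supply or blood pressure to override that, and nothing here suggests one in young adults on the same background.

So if CRTC1 is protective, I'd expect larger infarcts in the knockouts, probably extending further into the cortex, with essentially none in either sham group. Compare oedema-corrected volumes, bearing in mind that ten per group will typically resolve a difference of roughly a third.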